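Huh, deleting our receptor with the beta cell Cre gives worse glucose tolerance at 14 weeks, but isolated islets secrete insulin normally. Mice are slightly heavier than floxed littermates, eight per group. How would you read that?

My first suspicion is a defect outside the beta cell. Several beta cell drivers, especially RIP-Cre and Pdx1-Cre, also recombine in the hypothalamus, where losing your receptor could increase weight and cause insulin resistance. Next is the Cre transgene itself, which floxed littermates don't control for. Some RIP-Cre mice are glucose intolerant on their own, and several lines carry a growth hormone minigene that alters islet function.

A real beta cell defect is still possible. Isolated islets lack incretin and neural input, and size matching or normalizing to insulin content can hide reduced beta cell mass.

The quickest way to separate these is to repeat the glucose tolerance test after a six-hour fast, measuring insulin at 0, 5, 15 and 30 minutes, then run an insulin tolerance test at about 0.75 U/kg a week later. Give a fixed glucose dose or dose by lean mass, since heavier mice otherwise get more. Add Cre-only mice and analyze the sexes separately. With eight per group, a slight weight difference could be chance, so follow it weekly.

High insulin with poor insulin tolerance points to resistance, so measure food intake and test hypothalamic DNA for the deleted allele, checking deletion in islets alongside. Low insulin with normal sensitivity points back to the islet, so measure beta cell mass and repeat the secretion assay with the receptor's ligand, ideally by perifusion. If Cre-only mice match the knockouts, blame the driver.

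If either the brain or the transgene is implicated, move to the Ins1-Cre knock-in. If that is already your driver, pursue the islet explanations first.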